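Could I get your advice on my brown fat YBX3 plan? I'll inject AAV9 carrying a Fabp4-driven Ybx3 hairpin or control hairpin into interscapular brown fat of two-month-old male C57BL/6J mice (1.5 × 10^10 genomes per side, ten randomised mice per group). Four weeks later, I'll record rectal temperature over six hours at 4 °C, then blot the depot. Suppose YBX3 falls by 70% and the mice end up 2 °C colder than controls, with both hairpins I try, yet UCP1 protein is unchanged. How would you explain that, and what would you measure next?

UCP1 abundance sets a limit on heat production, but actual output also requires sympathetic stimulation, fatty acids to activate UCP1, fuel and a working respiratory chain. Six hours of cold mainly tests activation of existing machinery, so colder mice with unchanged UCP1 are quite plausible. Agreement between two hairpins makes a sequence-specific off-target effect unlikely.

One concern is that AAV9 could escape and silence Ybx3 in muscle or white fat, impairing shivering or fuel release. Explaining a 2 °C deficit this way would require substantial knockdown across a large mass of tissue. The total dose of 3 × 10^10 genomes is delivered locally and is roughly a tenth or less of doses typically used for broad systemic transduction, while the Fabp4 promoter further limits expression in muscle. Some leakage is possible, but it is unlikely to drive this phenotype.

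A second concern is that equal UCP1 per microgram of protein could conceal less UCP1 per depot. That would require an appreciable loss of total depot protein, which is possible to check from the same lysates but is not suggested by anything described.

The likeliest explanation is that brown fat needs YBX3 to fuel or activate thermogenesis, independently of UCP1 abundance. Because YBX3 binds and stabilises mRNAs, including those for the amino acid transporter subunits SLC7A5 and SLC3A2, impaired substrate supply is a good first hypothesis. Next, measure noradrenaline-stimulated oxygen consumption and interscapular temperature in warm, anaesthetised mice to confirm a heat production defect without shivering. Then compare stimulated respiration and lipolysis in brown adipocytes with GDP-sensitive respiration in isolated mitochondria. Normal mitochondria in poorly responding cells would point to signalling or fuel delivery, whereas defective mitochondria would point to oxidative machinery. Follow with fatty acid, glucose and branched-chain amino acid uptake, and RNA sequencing with YBX3 immunoprecipitation to identify the responsible transcripts.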